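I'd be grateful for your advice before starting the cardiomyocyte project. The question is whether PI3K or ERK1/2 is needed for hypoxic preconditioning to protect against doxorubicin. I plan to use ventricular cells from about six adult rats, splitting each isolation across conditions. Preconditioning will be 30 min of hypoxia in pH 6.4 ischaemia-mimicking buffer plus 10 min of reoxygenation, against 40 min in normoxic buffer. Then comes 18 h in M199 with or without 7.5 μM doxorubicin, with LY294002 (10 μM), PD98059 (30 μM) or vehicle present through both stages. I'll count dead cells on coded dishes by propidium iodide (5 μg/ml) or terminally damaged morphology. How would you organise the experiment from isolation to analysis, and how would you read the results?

I'd plate calcium-tolerant rods on laminin, wash off unattached cells and randomise each isolation across all twelve combinations of preconditioning, doxorubicin and inhibitor, with matched DMSO. Count a few hundred cells per condition in preset fields.

Doxorubicin also fluoresces red, so could live nuclei be scored as dead? They would have to rival propidium iodide in brightness, but DNA binding quenches doxorubicin and strongly enhances propidium. Dead cells should stand out, and rounded myocytes are easily told from rods, so I'd keep your scoring.

Analyse percentage death with rat as the block, giving n = 6. For each inhibitor or vehicle, subtract the matching doxorubicin-free death, then calculate how much preconditioning reduces the remainder. Establish protection with vehicle first, then test directly whether each inhibitor shrinks it.

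Loss of protection with LY294002 supports a requirement for PI3K, and loss with PD98059 supports one for MEK–ERK1/2. If an inhibitor raises death equally in both arms while protection persists, that pathway supports survival but isn't needed for preconditioning.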